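To count the organoids grown from an adrenal tumour, you would normally photograph the gel dome where you seeded the cells. But these cells wander, and organoids develop out on the surrounding floor. Your photographs can miss much of the crop.

Or take measuring the carbon bound to soil minerals. You isolate the minerals in heavy brine and wash them, and some carbon escapes, probably dissolved or on dispersed particles. Your estimate comes out low. Each time, you have described the whole from the part that stayed put.

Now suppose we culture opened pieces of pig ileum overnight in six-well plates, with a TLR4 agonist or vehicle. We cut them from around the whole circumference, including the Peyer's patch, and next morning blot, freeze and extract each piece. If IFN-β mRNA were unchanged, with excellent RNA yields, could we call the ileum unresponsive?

Again we would have sampled only what stayed put, and whatever left might behave differently. Our piece is the dome, and our medium is the wash water. In mice, villi shed overnight can show a response that is undetectable in the wall. I can only suspect that in pigs, but it limits our conclusion to the retained tissue.

So spin down the medium and cold rinses, trying 500 × g for five minutes at 4 °C. Check for villi and extract their RNA separately. Match treated and control pieces by pig and patch content too, because in mice, villi from patch-bearing pieces can respond more strongly.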